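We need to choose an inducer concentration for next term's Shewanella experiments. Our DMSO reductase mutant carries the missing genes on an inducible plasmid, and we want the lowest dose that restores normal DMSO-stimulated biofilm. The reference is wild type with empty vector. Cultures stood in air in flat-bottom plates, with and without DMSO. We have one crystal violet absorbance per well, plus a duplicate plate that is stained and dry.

The usual approach matches whole-well fold changes to the reference, but that reference may barely register its own response.

Each well contains bottom film B, where oxygen is scarce, and an air–liquid ring R. Dissolving both measures B + R. If DMSO multiplies only B by k, then:

Total fold change = (kB + R)/(B + R) = 1 + f(k − 1), where f = B/(B + R).

Suppose k is 3. Equal regions give a twofold total. If the vector enlarges the ring until f is 0.1, the total becomes 1.2-fold, and an ineffective dose could pass as rescue.

Recovering k therefore requires measuring B. Photograph the duplicate from the side and below, scoring both regions before adding solvent. If rings dominate or vary, quantify the bottoms from the images, subtract blank wells, and divide treated by untreated signal.

Repeat with plasmid-free wild type and mutant alongside both empty-vector strains, since the vector effect is not established for every strain. Choose the lowest dose that restores the bottom response, and confirm rescue by measuring dimethyl sulfide.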